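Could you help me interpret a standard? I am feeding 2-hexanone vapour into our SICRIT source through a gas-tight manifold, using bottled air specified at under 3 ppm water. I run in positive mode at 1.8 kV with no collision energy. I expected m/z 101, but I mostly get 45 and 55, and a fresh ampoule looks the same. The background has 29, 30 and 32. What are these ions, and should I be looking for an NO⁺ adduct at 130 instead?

Treat 45 and 55 as fragments of protonated hexanone, and humidify your carrier to recover 101. Air this dry need not switch the source to NO⁺ adduct formation. Your m/z 29 is probably N₂H⁺, which still donates a proton but releases roughly 320–350 kJ/mol, enough to destroy nearly all the MH⁺. To check, bubble three quarters of the flow through pure water, wait at least eight minutes, then isolate 101 and collide it with argon near 20 V. Finding the same major fragments as in your dry full scan supports this explanation.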